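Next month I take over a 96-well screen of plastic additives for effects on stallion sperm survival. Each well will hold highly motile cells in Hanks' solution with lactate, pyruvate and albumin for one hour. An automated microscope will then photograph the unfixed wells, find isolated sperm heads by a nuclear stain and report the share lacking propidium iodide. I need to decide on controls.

My essential control is motility, because anything swimming is alive. By flow cytometry, propidium iodide viability runs about 20–30 percentage points below motility for such sperm in this medium. I cannot assume that our microscope does likewise, but if it does, harmful additives could look harmless beside undercounted controls.

If untreated wells read clearly below their motility, I will try fixable viability dye, 2% paraformaldehyde, then 1% Triton X and Accumax dispersal, and recheck. If I only see frequent clumps, I will compare both preparations. With neither finding, I will start screening.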